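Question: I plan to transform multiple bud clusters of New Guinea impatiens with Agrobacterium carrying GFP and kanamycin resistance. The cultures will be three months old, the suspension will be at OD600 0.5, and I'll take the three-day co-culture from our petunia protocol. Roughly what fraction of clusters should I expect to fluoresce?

Best answer: Possibly very few, because you are giving unfamiliar material a time limit established for something else. Whatever responds more slowly then gets counted as unable to respond. Parasitologists meet this with certain Toxoplasma mutants, which survive a drug but leave no visible holes in a cell layer after the usual week. The holes appear by about day twelve.

If your clusters lag behind petunia, you will underestimate them and perhaps give up on the species. That is only a suspicion, but their relative Impatiens walleriana supports it. For unexplained reasons, its bud clusters give little after two or three days of co-culture and about 30% expression after six or seven.

Compare three, five, six, seven and nine days, with four plates of ten clusters each. Use agar-free filter paper carrying about 40 µL of inoculation medium, which holds back overgrowth on I. walleriana for up to ten days. Score GFP at one fixed time after inoculation, note browning and overgrowth, and repeat. Adopt the shortest co-culture that gives near-maximal expression and healthy shoots.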